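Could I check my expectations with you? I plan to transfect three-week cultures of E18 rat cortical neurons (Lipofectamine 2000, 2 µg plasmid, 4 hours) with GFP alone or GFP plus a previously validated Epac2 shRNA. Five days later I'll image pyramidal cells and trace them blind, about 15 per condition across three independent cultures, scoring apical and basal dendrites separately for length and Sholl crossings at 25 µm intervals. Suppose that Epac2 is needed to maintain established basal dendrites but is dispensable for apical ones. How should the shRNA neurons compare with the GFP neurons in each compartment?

I'd expect the shRNA neurons to have less total basal dendrite length and fewer basal Sholl crossings than the GFP neurons, with apical length and crossings about the same in both groups.

By three weeks, these cells have largely built their arbors, so you're mostly asking what they can keep. Five days should be enough for a working hairpin to lower the protein and for branches that depend on it to retract. The basal Sholl curve should therefore sit below the control curve, probably most visibly at the radii where basal branches are most numerous, while the two apical curves roughly overlap. I can't get the size of the drop from your premise, since it depends on how complete the knockdown is and how quickly branches are lost.

I do wonder whether the hairpin itself could alter the dendrites, given that the GFP-only cells don't express one. To change the prediction, though, it would have to silence another gene that matters for dendrites or make the cells sick enough to lose apical branches too. You're using a previously validated construct, which doesn't exclude every off-target effect but leaves me no particular reason to expect one. Both groups also get the same Lipofectamine exposure, so transfection stress is shared. And general toxicity would tend to cause beading and shrinkage across the whole cell, so an intact apical tree on the same neuron would argue against it. I wouldn't change the expectation on that account.

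With about 15 cells per condition, a substantial basal loss should be visible, although individual neurons will overlap between groups. I'd compare conditions within each of the three cultures and treat culture as a blocking factor. What you should see is a shorter, sparser basal arbor beneath an apical tree that looks like the control's.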